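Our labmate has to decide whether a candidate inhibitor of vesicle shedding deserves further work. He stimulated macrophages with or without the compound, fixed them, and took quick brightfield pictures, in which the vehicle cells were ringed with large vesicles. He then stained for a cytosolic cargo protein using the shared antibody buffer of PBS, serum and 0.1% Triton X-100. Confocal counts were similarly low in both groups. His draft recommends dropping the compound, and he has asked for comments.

The vehicle cells had plenty of vesicles after fixation and few countable ones after staining. That points to the buffer. Large vesicles can separate from fixed macrophages at only 0.01% SDS plus 0.004% Triton, a small fraction of his Triton concentration. If both groups were stripped nearly bare, they would look alike whether or not the compound worked, so the recommendation should wait.

He should repeat the experiment, permeabilizing in PBS with 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature. A single slow PBS wash should follow, with no rocking. The shared buffer must be replaced with a detergent-free one, and later washes must be plain PBS.

Losses of around half remain likely, so even the new counts will fall short of what the cells originally bore. Before judging the inhibitor, he should divide brightfield vesicles per cell after staining by those after fixation, separately for each group, since unequal retention could mimic or mask an effect. The recipe has little validation across antibodies, so he also needs isotype and no-detergent controls.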